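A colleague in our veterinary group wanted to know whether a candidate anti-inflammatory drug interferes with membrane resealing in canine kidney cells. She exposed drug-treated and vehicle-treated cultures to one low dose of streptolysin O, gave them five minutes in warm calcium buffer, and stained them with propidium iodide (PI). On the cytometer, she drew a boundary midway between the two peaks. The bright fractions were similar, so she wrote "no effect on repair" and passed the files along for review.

Her result argues against gross failure, but leaves partial impairment untested. A cell that remains slightly leaky takes up too little PI to cross her boundary, and gentle wounding with long recovery may conceal slow repair.

She should first overlay each sample on its toxin-free control and look for a dim peak displaced to the right or an intermediate shoulder. She should then move the boundary to the 99th percentile of the live toxin-free peak, checking drug and vehicle baselines separately, and count cells above it as incompletely resealed.

Next, she should repeat the experiment over roughly 50–300 ng/ml, allowing only one to two minutes of repair before chilling and adding PI. With the boundary fixed, she can report 100 × (P − P₀)/(100 − P₀), using the percentages above it with toxin (P) and without (P₀). Calcium-free samples will show whether the drug alters wounding itself.

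This advice rests on limited fibroblast work, and other labs report mixed findings, so she should verify the outcome by imaging attached kidney cells.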